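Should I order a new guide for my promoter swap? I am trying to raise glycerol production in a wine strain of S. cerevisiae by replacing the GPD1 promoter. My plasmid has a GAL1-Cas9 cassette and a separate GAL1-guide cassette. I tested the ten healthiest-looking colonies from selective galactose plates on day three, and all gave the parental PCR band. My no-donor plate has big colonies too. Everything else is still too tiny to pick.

Keep the guide for now and test the tiny colonies. Your two GAL1 promoters can recombine with each other, which tends to give big, unedited colonies. Most likely the marker survives while some editing machinery is lost. This could also explain your no-donor plate. Cells with working plasmids pay for making Cas9 and repairing the cut, so choosing by vigor works against you.

Return the plates to 30°C until day four or five. Choose eight to twelve small colonies from uncrowded areas, noting their size before you restreak. Use PCR primers beyond both donor arms and sequence the clean hits, since smallness only improves your odds.

If a fraction p is edited, screening ln(0.05)/ln(1 − p) colonies, rounded up, gives a 95% chance of a hit next time. That means eleven when p is 0.25. The pattern may differ in wine strains, so compare these picks with your big ones.

Afterward, lose the plasmid and check growth against the parent. Lasting slowness suggests a petite or a cost of the swap.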